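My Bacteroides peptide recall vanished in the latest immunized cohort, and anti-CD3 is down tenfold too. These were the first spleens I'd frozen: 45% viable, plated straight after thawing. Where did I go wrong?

The freeze and thaw is almost certainly the problem, made worse by plating without a rest. A tenfold drop with anti-CD3 means the cells were broadly impaired, so this run says little about your peptide or immunization. At 45% viability the survivors are stressed too, and a modest recall response easily disappears.

If you have vials left, thaw one at 37°C until a sliver of ice remains, dilute it gradually into 10 ml of warm complete medium with about 50 µg/ml DNase I, and spin at 300 g for 8 to 10 minutes. Rest the cells for a few hours at about 2 million per ml, then strain, recount and plate by live count. Overnight rests can cost you a lot of mouse cells. Run fresh splenocytes alongside with anti-CD3, which also checks your reagents.

If viability is still poor straight after a careful thaw, the damage happened during freezing or storage. The usual causes are cells sitting in DMSO while you process other spleens, uncontrolled cooling, or weeks at minus 80°C. Freeze single-cell suspensions, never whole spleens, at 10 to 20 million per ml in cold 90% FBS with 10% DMSO. Put them straight into a controlled-rate container at minus 80°C and move them to liquid nitrogen within a day or two. Practice on a spare spleen, aiming for at least 70 to 80% viability.

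Should anti-CD3 recover without the peptide response, remove dead cells and add fresh naive splenocytes as presenting cells before blaming the priming. Failing that, repeat with fresh spleens, and freeze part of each so you learn how much recall freezing costs you.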